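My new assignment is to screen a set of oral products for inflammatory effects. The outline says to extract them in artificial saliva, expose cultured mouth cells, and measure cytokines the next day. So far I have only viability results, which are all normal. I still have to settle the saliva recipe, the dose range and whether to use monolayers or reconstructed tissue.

I must measure saliva-only responses, then choose recipe, percentage and model together. Even protein-free saliva at 5–20% may raise epithelial monolayer IL-8 as much as 15-fold with viability unchanged. Tissues seem largely spared that rise, but other markers shift. With so little evidence, I need my own pilot.

I'll compare 1–20% against medium on monolayers and 20–100% against buffer on tissues. I'll keep the highest level whose blank-to-control ratios all meet limits set beforehand from control noise. Every product dose then gets that same saliva level and is divided by its blank.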